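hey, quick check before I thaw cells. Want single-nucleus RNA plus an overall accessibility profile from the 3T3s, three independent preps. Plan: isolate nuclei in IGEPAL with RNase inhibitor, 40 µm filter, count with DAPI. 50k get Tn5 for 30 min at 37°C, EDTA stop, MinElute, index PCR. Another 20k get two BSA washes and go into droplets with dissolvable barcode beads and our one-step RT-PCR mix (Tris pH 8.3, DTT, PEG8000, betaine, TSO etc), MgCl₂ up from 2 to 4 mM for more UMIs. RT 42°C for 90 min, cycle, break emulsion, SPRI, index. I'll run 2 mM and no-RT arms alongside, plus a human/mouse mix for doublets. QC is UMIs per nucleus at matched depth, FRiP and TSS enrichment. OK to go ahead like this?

Because the nuclei are split before tagmentation, Tn5 and its EDTA stop never reach the droplets, so neither can disturb the RNA reaction. Bulk accessibility from 50,000 nuclei suits the stated aim, and FRiP and TSS enrichment are sensible checks. The BSA washes should reduce detergent and ambient RNA, while the species mix addresses doublets.

Extra magnesium could encourage priming on genomic DNA once heating opens the nuclei. The no-RT arm should expose that, provided it uses the same 4 mM mix, so this risk is largely covered already.

The harder question is whether a UMI means the same thing at both magnesium concentrations. In a one-step reaction, unused primers released from the beads remain in the droplet throughout PCR. If those primers carry the UMI, they can anneal to amplified cDNA in later cycles and give copies of one transcript fresh UMIs under the correct cell barcode. Raising magnesium stabilises primer binding and can make this more frequent. The 4 mM arm could therefore report more UMIs without capturing any more RNA, and the inflation would not divide out against the 2 mM arm.

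The planned checks would miss this. The no-RT arm has no cDNA to relabel, the species mix stays clean because everything happens within one droplet, and matching depth does not merge distinct UMIs. A high annealing temperature might suppress oligo-dT priming, but that depends on primer and cycling details not given here. Gene detection offers a useful distinction, because relabelling a captured transcript cannot add a new gene to that nucleus.

Thaw the cells and run the planned arms with one change: judge 4 mM against 2 mM by genes detected per nucleus at matched depth, above the no-RT background. If UMIs rise without more genes, treat the gain as suspect and keep 2 mM. The route to inflated counts is quite credible, although its size in this particular mix is uncertain.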